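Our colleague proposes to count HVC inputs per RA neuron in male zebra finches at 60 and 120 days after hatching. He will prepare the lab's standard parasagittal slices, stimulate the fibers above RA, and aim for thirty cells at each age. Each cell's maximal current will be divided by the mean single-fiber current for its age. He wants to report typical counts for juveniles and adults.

A maximal current reflects only those axons that can be stimulated in the slice. For this pathway, straight parasagittal sections may give smaller maxima than sections angled by 26°, so his counts could be needlessly low at both ages. Recording thirty cells would not recover the missing inputs.

Since the gain from angling has not been quantified, I recommend a pilot in a few 60-day males. He should section one hemisphere as usual and fix the other, dorsal surface down, on a 26° ramp, swapping side and cutting order between birds. Holding age constant matters because maximal current changes substantially during song learning. Cells also differ widely, so he needs maximal and single-fiber currents from several in every slice, with an identical search for the best electrode pair.

His calculation can stay, reported as a lower bound. If angled sections reliably raise the maxima while single-fiber currents stay similar, he should use them at both ages. If they offer nothing once he has checked the direction of tilt, he should keep his standard cut for both.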